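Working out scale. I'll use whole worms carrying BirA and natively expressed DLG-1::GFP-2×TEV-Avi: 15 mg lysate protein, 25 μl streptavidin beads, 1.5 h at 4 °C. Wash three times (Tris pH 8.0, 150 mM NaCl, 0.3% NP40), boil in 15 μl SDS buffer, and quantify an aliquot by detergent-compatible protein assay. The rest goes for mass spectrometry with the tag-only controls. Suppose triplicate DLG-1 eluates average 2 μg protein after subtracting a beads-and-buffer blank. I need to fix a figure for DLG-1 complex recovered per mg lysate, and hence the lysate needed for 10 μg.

Let's ask what ends up in that tube. Boiling in SDS strips streptavidin subunits from the beads along with our bait. The beads-and-buffer blank roughly covers this, although biotin-loaded streptavidin is more heat-stable, so the subtraction is imperfect.

The beads also capture the worm's naturally biotinylated proteins, chiefly pyruvate, propionyl-CoA, methylcrotonyl-CoA and acetyl-CoA carboxylases, with their associated subunits. Our salt and NP40 washes will leave them bound, and boiling releases them, along with nonspecifically adsorbed protein. The blank never saw lysate, so it subtracts none of this.

How much could that be? If these enzymes make up roughly 0.01–0.1% of lysate protein, we are offering the beads 1.5–15 μg, enough to account for the whole reading. DLG-1 is a junctional scaffold at native levels, probably incompletely solubilised, so it is likely to be a minor share. Tag-only controls help us identify contaminants by mass spectrometry, but do not correct this assay figure.

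The arithmetic gives 0.13 μg per mg and 75 mg of lysate for 10 μg, with beads scaled fivefold, but that describes total eluted protein, probably mostly background. We cannot fix a complex yield from it, and the true lysate requirement is likely to be many times higher. We should run a pilot with TEV elution, which leaves the carboxylases largely on the beads, and quantify released DLG-1::GFP by western blot against GFP standards. We can then estimate partners from control-subtracted mass spectrometry and scale from that, avoiding a total protein assay that would also count the TEV protease.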